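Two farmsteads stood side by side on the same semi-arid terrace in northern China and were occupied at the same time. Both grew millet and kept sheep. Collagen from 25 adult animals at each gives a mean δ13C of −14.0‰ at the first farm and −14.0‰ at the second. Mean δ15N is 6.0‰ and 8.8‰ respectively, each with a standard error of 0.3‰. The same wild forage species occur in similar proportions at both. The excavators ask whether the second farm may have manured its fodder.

Collagen δ15N reflects the average of the forage plus a trophic step. Writing b for the C3 baseline, t for that step, f for the C4 fraction and D for the natural excess of C4 over C3 herbs, a wild-fed flock has the value b + t + Df. Two comparable flocks therefore differ naturally by D × (f2 − f1).

This term needs subtracting when one flock ate more C4 plants, because D can be around 2.3‰ in this region, or 1–5‰ by species. Evidence for it is mixed, and it should be checked in local unmanured plants whenever it affects the answer.

Here both flocks have the same δ13C, so f2 − f1 is zero and the term vanishes whatever D may be. The ordinary comparison of means is right.

The difference is 8.8 − 6.0 = 2.8‰, with standard error √(0.3² + 0.3²), or about 0.4‰. That is clearly positive, so manured fodder is a reasonable candidate. As usual, consider dung-enriched grazing and physiology, and seek confirmation in charred grain from each farm.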